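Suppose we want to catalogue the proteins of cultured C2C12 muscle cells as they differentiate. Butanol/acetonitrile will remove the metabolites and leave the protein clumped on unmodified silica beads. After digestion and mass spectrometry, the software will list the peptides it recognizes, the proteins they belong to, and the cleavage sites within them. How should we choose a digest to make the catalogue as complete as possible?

Start from how a protein enters the catalogue. It must yield peptides that are recovered, detected and identified. A peptide containing an uncut site can still do that job.

Now write the missed-cleavage rate as M/N, where N counts identified peptides and M counts those among them with an uncut site. A protein that yields no identified peptide contributes to neither number. The ratio can therefore look excellent while many proteins are absent. It follows that we must rank digests by protein and peptide identifications and sequence coverage, with M/N secondary.

On these beads the two rankings do disagree. Standard trypsin overnight at room temperature gives the lower ratio, yet the rapid protocol identifies about a quarter more proteins, as known from one cell line. The arithmetic shows how that is possible, but the physical cause is unknown, so we take the protocol whole.

We will use heat-stable rapid trypsin at 1:25 in its supplier's buffer, with 5 mM TCEP and 20 mM chloroacetamide, shaking at 1,000 rpm and 60 °C for 60 minutes.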